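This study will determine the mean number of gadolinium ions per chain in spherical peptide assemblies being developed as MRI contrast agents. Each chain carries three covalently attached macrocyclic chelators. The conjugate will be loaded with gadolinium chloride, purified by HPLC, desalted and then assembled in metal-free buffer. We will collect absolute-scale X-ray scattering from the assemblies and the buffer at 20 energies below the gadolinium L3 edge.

The usual first choice is a homogeneous sphere that assigns all resonant scattering to bound metal, and we will adopt it. That assignment fails when aggregates form in excess lanthanide salt and accumulate some of it, in which case a separate salt phase is required. Here, unchelated gadolinium is removed before the particles exist, and the macrocycles hold the remainder tightly. No source of accumulated lanthanide salt remains.

After buffer subtraction, we will obtain the three partial intensities from I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R and verify that I_R ≥ I_C²/I_S. These will be fitted simultaneously to spheres of conjugate and water, with gadolinium density equal to the loading x times the chain number density. The adjustable quantities will be x, particle concentration, conjugate density and volume fraction, and the mean and width of a lognormal radius distribution.

We will report x with an interval from its chi-squared profile and state the density bounds used. A value above three will prompt a review of calibration and those bounds. Elemental analysis and a peptide assay will provide independent confirmation.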